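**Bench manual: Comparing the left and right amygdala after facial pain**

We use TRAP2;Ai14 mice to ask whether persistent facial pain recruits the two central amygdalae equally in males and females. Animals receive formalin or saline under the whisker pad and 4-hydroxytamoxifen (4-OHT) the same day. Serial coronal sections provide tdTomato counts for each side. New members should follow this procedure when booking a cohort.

1. **Book a five-hour gap, such as 10:00 to 15:00, between the facial injection and aqueous 4-OHT.** Peak Fos suggests one hour, but scruffing and puncture also recruit amygdala cells and could blur a side difference. Expect sham labeling to remain raised at two hours and settle by five, when formalin still drives activity.
2. **Confirm the gap in each sex.** Support is limited, particularly for females. Try formalin and saline at both delays against 4-OHT-only animals. Select for saline near baseline with formalin still high, since total yield includes unwanted cells.
3. **Keep other activation low.** Provide five days of habituation, avoid general anesthesia, and use single housing from three days before labeling through the day after.
4. **Score each side and subdivision at matched rostrocaudal levels.** Pooling can hide the right capsular response.
5. **Divide each density by that mouse's primary visual cortex density.** This corrects individual background, provided treatment leaves the cortex unchanged.
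6. **Test formalin against saline using mice as replicates.** Sections from one animal are not independent.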